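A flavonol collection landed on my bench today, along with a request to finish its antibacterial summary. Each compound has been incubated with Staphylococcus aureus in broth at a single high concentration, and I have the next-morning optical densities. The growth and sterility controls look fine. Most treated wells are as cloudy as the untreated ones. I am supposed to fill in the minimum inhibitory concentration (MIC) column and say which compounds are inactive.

What does a cloudy well actually tell me? It shows that bacteria grew at that dose by that time. Writing "MIC > X" would claim that lower doses fail too, and nobody tested them. A flavonol can work across just one or two dilutions, then allow growth at only two to four times its MIC. I'll enter "no inhibition at X µg/mL after T hours; MIC not determined."

Simply choosing a lower dose won't do, because other flavonols need high concentrations, and some kill there with no regrowth. Reports conflict even for the same compound, so I have to see how our strain responds.

I therefore need doubling concentrations across roughly 8–512 µg/mL for every compound, with equal solvent in all wells. I'll subtract matching cell-free blanks and compare every well with the medium-corrected solvent control. Anything that halves growth anywhere goes forward. Apparent reversals get a repeat, read hourly for a day, to exclude pipetting slips.

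The MIC will be the lowest dose that reproducibly prevents growth, with any growth above it noted. Only growth throughout the series earns "MIC > 512 µg/mL."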